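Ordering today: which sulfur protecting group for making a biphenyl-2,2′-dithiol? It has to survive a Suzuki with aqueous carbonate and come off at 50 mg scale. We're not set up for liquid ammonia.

Use 2-(trimethylsilyl)ethyl, which survives aqueous carbonate and comes off with fluoride. Order your bromothiophenol, vinyltrimethylsilane and AIBN for radical installation, plus 1 M TBAF in THF. SPhos is worth adding for the hindered coupling.

Deprotect with about 5 equivalents of TBAF per sulfur under nitrogen at room temperature, warming gently if needed, then quench with degassed acid. Air readily gives the cyclic disulfide, which borohydride reopens.

There are two good alternatives:

- Choose p-methoxybenzyl for easier installation, provided your product tolerates hot TFA/anisole, sometimes with triflic acid.
- Choose tert-butyl if you want a storable thioacetate, made with boron tribromide and acetyl chloride.

Avoid methyl, because removing it with hot thiolate can expel one sulfur and close this skeleton to the dibenzothiophene. Acetyl is unlikely to survive the Suzuki.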